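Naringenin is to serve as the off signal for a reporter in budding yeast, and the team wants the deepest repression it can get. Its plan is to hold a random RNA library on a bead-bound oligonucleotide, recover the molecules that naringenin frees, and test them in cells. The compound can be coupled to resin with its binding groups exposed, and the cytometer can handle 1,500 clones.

**1. What does this plan lose?**

Capture-SELEX discards aptamers that pair their docking sequence internally, possibly including the strongest repressor.

**2. How can the team keep them?**

It should put half the library through about ten separate rounds on naringenin resin, where docking is unnecessary.

**3. Are late column pools worth screening if their median response is flat?**

Yes, because medians hide rare switches. Test about 3/f individual clones for hit frequency f, or 1,200 for one in 400. How often this wins is unknown, so retest outliers beside the best capture clone.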